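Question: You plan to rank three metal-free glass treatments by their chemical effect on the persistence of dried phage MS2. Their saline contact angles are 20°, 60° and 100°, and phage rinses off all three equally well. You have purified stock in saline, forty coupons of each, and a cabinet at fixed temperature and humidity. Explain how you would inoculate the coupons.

Model answer: Unequal recovery would normally be the first concern, but these surfaces release phage equally. They do differ in how much area a given volume wets. An inoculum confined to a small patch stays detectable longer than the same inoculum spread thinly, so wetting can masquerade as chemistry. Here, 2 µL would cover about 12, 5 and 2.5 mm², and survival would tend to rise in that order even if all three treatments were inert.

Identical drops are therefore not equivalent inocula, and I would match infectious units per wetted area. I would spread one dose and volume over equal marked areas, starting several logs above detection. If the liquid would not stay on its mark, I would set each concentration to target density × measured footprint / drop volume, and report doses and drying times. Each treatment would also receive a tenfold lower density, to measure how much density itself changes survival.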